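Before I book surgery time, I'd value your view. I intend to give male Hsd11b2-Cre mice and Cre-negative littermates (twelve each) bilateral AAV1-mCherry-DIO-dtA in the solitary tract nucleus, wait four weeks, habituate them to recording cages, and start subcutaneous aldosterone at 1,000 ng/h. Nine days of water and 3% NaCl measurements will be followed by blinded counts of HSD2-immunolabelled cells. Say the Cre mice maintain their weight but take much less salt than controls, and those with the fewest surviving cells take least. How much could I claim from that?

The attribution rests on what the virus kills, so my first thought is whether you could lose neighbouring solitary tract neurons too. That would need either toxin passing between cells or substantial expression in the wrong ones. The construct makes only the A fragment, which lacks the machinery to enter another cell, so dying neurons shouldn't poison their neighbours. Any Cre-independent leak, needle damage or viral inflammation is shared by the littermates, which get the same injection. And because you're delivering it to adults, cells that expressed Cre only during development won't switch it on. HSD2 neurons are a small, well-defined population, so clearing them should cause little disturbance. I don't see collateral killing as a credible explanation for a large difference between genotypes.

Maintained weight argues against general illness, and your water records will show whether the deficit is selective for salt. Both groups receive the same aldosterone dose, so they face the same hormonal drive on the kidney. The blinded counts confirm the lesion, and finding the lowest intake in mice with the fewest survivors adds support, though twelve animals won't define that relationship precisely.

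With that result, you could claim that HSD2 neurons in the solitary tract nucleus are required for much of the salt intake of aldosterone-infused male mice, with the deficit tracking the extent of cell loss. I'd book the surgery.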